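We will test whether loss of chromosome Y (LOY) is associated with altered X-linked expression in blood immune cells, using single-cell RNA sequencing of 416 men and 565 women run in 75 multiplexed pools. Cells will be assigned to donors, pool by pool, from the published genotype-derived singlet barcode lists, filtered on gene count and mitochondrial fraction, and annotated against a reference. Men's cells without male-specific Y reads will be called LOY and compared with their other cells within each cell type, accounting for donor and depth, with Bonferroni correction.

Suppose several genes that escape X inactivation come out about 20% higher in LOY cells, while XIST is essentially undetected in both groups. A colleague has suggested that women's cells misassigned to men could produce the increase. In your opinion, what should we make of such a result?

I can see why your colleague asks: a woman's cell has no Y reads, so it would be called LOY, and it would express escape genes from two X chromosomes. But how many would be needed? Even if those genes were doubled in female cells, a 20% rise would require about a fifth of the LOY group to be female, and with more typical partial escape, roughly half or more. Genotype-based assignment makes that improbable. More decisively, XIST is readily detected in female blood cells in ordinary single-cell data, so that much contamination would be conspicuous. Your women's cells from the same pools can confirm that sensitivity.

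I also consider shallow cells falsely called LOY. Some will be, but you account for depth, and mixing normal cells into the LOY group should mainly dilute a real difference.

I would therefore read this as a modest, real association between LOY and higher expression of these genes in men's cells, with female misassignment very unlikely to explain it. I would report XIST detection in LOY, other male and female cells side by side. Whether the rise compensates for lost Y homologues remains a separate question.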